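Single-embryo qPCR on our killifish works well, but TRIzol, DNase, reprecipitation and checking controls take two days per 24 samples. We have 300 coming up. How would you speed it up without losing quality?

I'd move to a 96-well magnetic bead extraction with DNase treatment on the beads, such as MagMAX mirVana or Direct-zol MagBead. That removes phase separation and both precipitations, and should turn about 25 working days into five or six, plus validation.

- Collect embryos individually into bead-beating tubes or racked strips, remove the liquid, snap-freeze and store at −80 °C until you have a batch.
- Homogenise in the kit's lysis reagent, typically 200 to 300 µL, with a steel bead for two 1-minute bursts at 25 to 30 Hz. The tough chorion is the likeliest cause of lost yield, so check that every embryo has burst, then spin out the debris.
- Follow the full DNase step and washes with a multichannel pipette, and elute in 30 to 50 µL. Avoid overdrying the beads.
- Reverse transcribe in plates with a mix that includes a short genomic DNA removal step, since a kit's DNase can leave some behind, and use 384-well qPCR if available.
- Run one no-RT well per sample with your most DNA-sensitive gene assay, alongside the real reactions. Include an extraction blank per plate, and check integrity on about a tenth of samples.

First compare twelve spare embryos by each method, including your youngest and yolkiest stage and your oldest, which has the most DNA. Switch if yield is adequate, normalised expression agrees within about half a cycle, replicate scatter is no worse, and no-RT wells for your genes are negative or at least five cycles late, preferably ten. A no-RT assay for a multicopy repeat compares DNA removal more sensitively, though a weak signal there alone is acceptable. Check a cDNA dilution too, as yolk carryover can inhibit.

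If you have a plate centrifuge but no magnet, Direct-zol-96 with on-column DNase is about as quick and keeps your familiar lysis. If yolk clogs the wells or clumps the beads, keep the chloroform separation and load only the aqueous phase with ethanol. Even with single columns, that should give you 48 samples a day. Another single-column option is RNeasy Plus Micro, whose DNA-binding column can replace the digest at low input, provided it passes the same checks on your embryos.

Use one method for all 300, spread stages and treatments evenly across extraction plates, and put the same pooled cDNA on every qPCR plate so that you can spot drift.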